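Picture a simulated block of urea, its molecules in tidy rows and its dimensions close to the real crystal's after energy minimization. Now run it at room temperature. With parameters from the LigParGen tool, those rows slump into a disordered solid, probably because the assigned charges are excessive.

Next, picture a lettuce turned deep red by the reporter RUBY. It grows well and makes yellow pollen, yet self-pollination yields hardly any seed. It seems to be male sterile, possibly from the cost of making pigment. These cases have no mechanism in common, but in each, things look right until the system has to perform.

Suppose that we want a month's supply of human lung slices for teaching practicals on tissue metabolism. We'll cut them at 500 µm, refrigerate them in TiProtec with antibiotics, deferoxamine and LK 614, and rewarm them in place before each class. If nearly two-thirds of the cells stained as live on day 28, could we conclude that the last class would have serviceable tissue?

Notice that we'd be inspecting a structure and promising an activity. Structures can persist after the activity has faded. Those sealed membranes are our tidy rows and our handsome lettuce, and restarting metabolism is our room-temperature run or seed harvest. We could conclude that most cells remain intact, but the last class might still have almost nothing to measure.

And with this recipe there's a specific reason to expect that. Deferoxamine and LK 614 are iron chelators. For reasons still unsettled, they cost lung slices no extra activity at two weeks, but by four they leave only about a fifth of what chelator-free storage preserves. The stain doesn't register the difference. So make up the month's supply without either. Before term, hold punches from the same donor in both formulations for 28 days, give them three hours at 37 °C, and let a two-hour Alamar Blue assay decide whether they're fit for class.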